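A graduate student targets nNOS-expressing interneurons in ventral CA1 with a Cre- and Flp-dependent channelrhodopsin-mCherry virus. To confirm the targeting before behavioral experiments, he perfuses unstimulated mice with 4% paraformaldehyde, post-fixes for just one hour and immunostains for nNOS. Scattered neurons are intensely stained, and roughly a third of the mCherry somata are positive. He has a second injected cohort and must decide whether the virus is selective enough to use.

**1. Does the count show that most labeled cells lack nNOS?**

It does not. Exposure to 4% paraformaldehyde can leave nNOS undetectable, most likely by obscuring epitopes, and gentler fixation may roughly double the apparent overlap. His short post-fix offers no assurance, because the brain was still exposed to 4%. The intense cells show only that abundant nNOS can be seen.

**2. How should he prepare the second cohort?**

He should make fixation both weak and brief, using 1% paraformaldehyde in 0.1 M phosphate buffer at pH 7.4, with no 4% perfusion. The best duration is not established. He could begin by deeply anesthetizing and decapitating the mice, then immersing hippocampal blocks at 4°C for one, two or four hours. The earliest time giving sound morphology and mCherry across the block is the one to keep.

After washing without delay, he should embed the soft blocks in agarose for vibratome slicing, or cryoprotect and freeze them, and cut at about 50 µm. Tissue fixed in 4% belongs in the same staining run, because the evidence is sparse, leaves the roles of time and concentration unresolved, and may not carry over to his antibody. All mice should remain unstimulated, as optogenetic activation may increase staining. Other markers may need their own, more strongly fixed samples.

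**3. How should he score and interpret the new sections?**

For each mouse, he divides the somata positive for both mCherry and nNOS by all mCherry somata, multiplies by 100 and records the fixation. Pyramidal neurons will now stain, so they are unsuitable as negative controls, and thin confocal planes are needed to distinguish their dendrites from his cells. He should also follow labeled processes, since nNOS sometimes appears only there and the somatic percentage is consequently a floor. He should judge leakiness only after comparing fixations and inspecting injected mice without Cre or without Flp.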